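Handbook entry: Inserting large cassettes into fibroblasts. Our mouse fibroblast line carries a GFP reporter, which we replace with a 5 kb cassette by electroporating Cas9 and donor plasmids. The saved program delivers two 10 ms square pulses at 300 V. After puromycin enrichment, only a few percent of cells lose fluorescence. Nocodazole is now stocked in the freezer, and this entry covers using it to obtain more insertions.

Never run the saved program on arrested cells without testing it. Overnight nocodazole sensitizes them, and 300 V can kill most. The mechanism is unconfirmed.

1. Choose the route. Try cuvette delivery first, since it may raise apparent knock-in about fourfold, while pretreatment helps only slightly.
2. Prepare ethanol-washed plasmid at about 2 µg/µl, because clean, concentrated DNA improves survival. Each cuvette takes 20 µg and about two million cells in 250 µl Opti-MEM.
3. For cuvette delivery, use untreated cells and include 7 µl of 2.5 mg/ml nocodazole within that volume. The resulting 70 µg/ml is intentional, as 40 µg/ml or less is unlikely to help. Run a control with matching DMSO, about 3%.
4. Pulse those cells as usual, plate into drug-free medium, and change it after 15–18 hours to clear residual drug.
5. If pretreating instead, add 0.7 µg/ml nocodazole 15 hours before harvest. Longer arrest costs viability, and shorter arrest can leave fewer cells after selection.
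6. Start arrested cells at 250 V in a 4 mm cuvette (625 V/cm), with two 10 ms pulses 10 seconds apart. This reduction matters most, and should keep roughly four in five alive.
7. Test arrested cells at about 75%, 85% and 100% of the usual voltage, because tolerance varies. Next day, divide live pulsed cells by live cells in an equally seeded, equally treated, unpulsed control. Keep the setting giving the most live transfected cells.
8. Score editing after about ten days, then amplify and sequence both junctions. Deletions can also abolish fluorescence, and resistance can persist without correct insertion.

These starting values come from one reporter line and are untested for endogenous loci, other cell types and Cas9 ribonucleoproteins. Results elsewhere are mixed, so confirm the benefit against your control before committing a whole batch.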